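At pH 8, most organic molecules in river water carry a charge. I have been reading that they therefore slip through extraction cartridges, along with the metals bound to them. The apparently safe choice of leaving the pH alone sends much of the target down the drain.

I also read about BAFF, an immune protein whose complex with a soluble receptor precipitates on ice. The cause is unknown, but the habit of spinning cold and saving the liquid loses almost all of it. In each case, a sensible routine keeps only material that behaves as assumed.

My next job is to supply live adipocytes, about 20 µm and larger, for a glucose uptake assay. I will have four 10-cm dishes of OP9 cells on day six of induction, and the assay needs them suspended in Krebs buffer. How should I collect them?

Any collection method will select on some property, and I will lose the cells that lack it. My instinct is to float them, but then buoyancy would decide recovery, as charge and solubility did above. The pellet would be my flow-through, and I could finish with an empty tube. Neither example tells me how to make a cell float.

In fact, I should expect day-six OP9 to pellet across all stages, around 7–40 µm, many above 35 µm. C3H10T1/2 cultures can give a layer to skim and wash, and nobody can say why they differ. I will inspect both fractions against an unspun sample, then sort by size. Conventional fluorescence sorting can cost about half the large cells even at 10 psi, so I will calibrate a micropillar array with 42 µm gaps and a one-fifteenth row shift, aiming for a 19 µm cutoff. I will stir and filter the input, and reconcentrate the output with a gentle spin.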